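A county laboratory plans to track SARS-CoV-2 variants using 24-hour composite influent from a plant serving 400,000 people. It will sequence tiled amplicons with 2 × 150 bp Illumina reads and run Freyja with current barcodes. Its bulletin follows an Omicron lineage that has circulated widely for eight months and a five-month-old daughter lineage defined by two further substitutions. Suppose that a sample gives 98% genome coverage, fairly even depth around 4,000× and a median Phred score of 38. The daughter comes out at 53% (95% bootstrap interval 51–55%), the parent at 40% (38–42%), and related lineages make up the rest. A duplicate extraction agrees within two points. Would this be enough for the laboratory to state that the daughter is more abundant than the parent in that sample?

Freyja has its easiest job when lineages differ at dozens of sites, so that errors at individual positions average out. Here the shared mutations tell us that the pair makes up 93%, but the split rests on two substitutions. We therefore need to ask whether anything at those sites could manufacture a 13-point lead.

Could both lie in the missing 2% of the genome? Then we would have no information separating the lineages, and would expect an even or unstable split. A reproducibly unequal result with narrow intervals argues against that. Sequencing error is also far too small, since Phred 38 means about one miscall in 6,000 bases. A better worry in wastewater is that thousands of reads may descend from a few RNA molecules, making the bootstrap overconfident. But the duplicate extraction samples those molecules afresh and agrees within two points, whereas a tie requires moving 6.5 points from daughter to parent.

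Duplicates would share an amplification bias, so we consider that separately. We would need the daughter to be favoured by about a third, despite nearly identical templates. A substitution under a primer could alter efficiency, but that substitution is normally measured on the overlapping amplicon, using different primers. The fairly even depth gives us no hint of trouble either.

All these checks concern whether we measured the allele frequencies correctly. We have yet to ask whether perfect frequencies would give the right lineage totals. That is assured only if the mixture is made of the sequences being fitted, and even a current barcode stands for just one genotype. The descendants circulating five or eight months later have further mutations, some possibly shared with neighbours. Neither resampling nor extracting again tests that mismatch. The 7% assigned to relatives cannot bound it, since that figure comes from the same fit.

Logic takes us only as far as an unmeasured bias. Knowing that it can seriously distort a split between parent and daughter, despite excellent sequencing, takes experimental evidence, which is so far limited. Its direction depends on what is circulating, so the daughter may really lead, but these results do not establish that.

The laboratory should withhold the ranking and reanalyse its reads with a haplotype method such as WEPP, drawing candidates from the complete mutation-annotated tree and summing by lineage afterwards. As a small check, it should simulate mixtures of real recent genomes at 4,000×, including a tie and a reversed 40 to 53 split. It can announce a lead if the method recovers those mixtures and still puts the daughter ahead in the sample.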